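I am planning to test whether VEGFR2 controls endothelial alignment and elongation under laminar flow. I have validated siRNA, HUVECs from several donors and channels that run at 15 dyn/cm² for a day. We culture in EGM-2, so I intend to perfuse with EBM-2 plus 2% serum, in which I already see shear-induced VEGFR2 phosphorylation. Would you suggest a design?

The usual design compares knockdown and control in the base of the culture medium, but that choice can erase this phenotype. VEGFR2 depletion leaves alignment and elongation intact in low-serum EBM-2, yet suppresses them in M199, with or without growth supplements. Your phosphorylation signal shows activation, which can occur without the receptor being needed.

Make basal medium a second factor. For each donor, prepare control, VEGFR2 and Tie-2 knockdowns, the last being a positive control that works in both bases. Grow them on fibronectin for 48 hours from 100,000 cells/cm². Give them four hours in either M199 or EBM-2, each containing 2% serum, and then apply your planned shear in that medium.

In every channel, fit ellipses to more than 500 VE-cadherin outlines spread over five or more fields. Summarize elongation (major axis divided by minor axis) and the parallel and perpendicular fractions, then test whether the knockdown effect differs between media.

The mechanism is unknown and the evidence is limited. Use actual M199, since adding VEGF to EBM-2 cannot be assumed to restore dependence.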